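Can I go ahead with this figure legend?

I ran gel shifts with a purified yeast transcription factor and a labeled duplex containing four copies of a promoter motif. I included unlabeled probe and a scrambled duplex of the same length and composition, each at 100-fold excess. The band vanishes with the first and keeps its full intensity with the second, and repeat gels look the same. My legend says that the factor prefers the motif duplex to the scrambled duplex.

Your band survives the scrambled competitor, and that supports the legend as written. These experiments become ambiguous when both competitors erase the shift, because plentiful weak DNA can outcompete a preferred probe. You would then need direct affinities for each strand, the duplex and scrambles before calling the protein nonspecific. Here the scramble had a hundredfold advantage in numbers and still failed, while the identical competitor worked. Since your claim concerns only the two duplexes you compared, the usual reading holds and you can submit the figure.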